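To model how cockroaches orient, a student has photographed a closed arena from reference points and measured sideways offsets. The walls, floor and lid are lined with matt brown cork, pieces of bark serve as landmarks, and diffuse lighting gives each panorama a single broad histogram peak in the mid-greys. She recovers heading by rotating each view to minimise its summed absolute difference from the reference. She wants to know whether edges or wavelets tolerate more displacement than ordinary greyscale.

Let S(x, y) be the stored intensity at azimuth x and elevation y, and let C(x, y) be the current intensity. Turning the camera slides the panorama along x, so the mismatch at a trial rotation θ is

D(θ) = Σ |C(x + θ, y) − S(x, y)|,

with azimuth wrapping around. The estimated heading is the θ that minimises D.

Moving sideways also shifts each object, with nearer objects shifting further. No single rotation can then align everything. Each misaligned boundary costs roughly its mismatched area multiplied by its contrast, so the strongest boundaries have most influence on the minimum.

Under a bright sky, those boundaries tend to be nearby silhouettes. Edges and wavelet details turn uniform sky into zeros, so a fair outdoor comparison needs a pixel baseline with its sky zeroed too. Here, however, the lid is the same cork as the walls, and the histogram has no separate bright population. There is no sky term in D to remove. Ordinary greyscale is the right baseline, and she can proceed directly.

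1. Encode stored and current views as greyscale, Canny edges and magnitudes of first-level vertical Haar details.
2. Do this at 0.5, 1, 2 and 4°/px, because the detail available to each encoding changes with resolution. Try horizontal Haar details at the coarse settings.
3. Minimise D for each encoding and offset, and count headings more than 22.5° from the truth as failures.
4. Report the displacement at which 10% of locations fail, and confirm that other angular cutoffs give the same order.
5. Repeat with 5° and 10° of pitch and roll, and with an object blocking part of the view.

If an encoding outperforms greyscale, she can credit it for that gain under those arena conditions. If they all perform similarly, intensities are sufficient for this task.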